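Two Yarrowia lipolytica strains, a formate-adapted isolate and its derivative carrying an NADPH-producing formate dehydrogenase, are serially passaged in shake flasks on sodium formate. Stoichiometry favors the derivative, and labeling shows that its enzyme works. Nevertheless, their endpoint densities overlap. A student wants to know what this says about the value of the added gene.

Let parental biomass be P. The enzyme multiplies it by a benefit B and an oxidative damage factor D, giving PBD. Overlapping endpoints establish only that BD is near one.

An antioxidant with general effect A that eliminates this damage gives PA and PAB. Therefore, grow both strains with and without one, and calculate I = (protected derivative / protected parent) / (unprotected derivative / unprotected parent) = 1/D. Masking requires both I and the protected ratio, B, to exceed one across replicate clones.

Laboratories report differing effects, so verify that the gene raises reactive oxygen species and protection lowers them.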